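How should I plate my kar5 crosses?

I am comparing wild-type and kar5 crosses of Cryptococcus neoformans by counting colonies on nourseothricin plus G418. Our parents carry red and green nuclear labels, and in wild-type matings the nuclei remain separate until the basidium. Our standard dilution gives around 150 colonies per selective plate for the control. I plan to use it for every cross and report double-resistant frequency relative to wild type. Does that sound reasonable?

Your nuclei stay separate until the basidium, which means your plan is fine. The products you select normally begin growing without nuclear fusion, so removing KAR5 should not hold them back at that stage.

Trouble arises when karyogamy normally follows closely on cell fusion, as it often does in C. deneoformans. Since a colony needs both fusion and outgrowth, blocking early karyogamy can reduce counts three- to fourfold there while cells fuse normally. That calls for heavier plating and a separate fusion measurement. Your strains lack that early step, and deleting KAR5 is not expected to lower counts in C. neoformans.

Use your standard dilution, and run the wild-type, one-mutant and two-mutant crosses side by side with your usual replicates. Plate each on nonselective medium too. Correct for dilution, divide double-resistant colonies by total colonies, and divide each mutant frequency by the control frequency. You can read the result as the usual estimate of relative cell fusion, and you should expect a value near 1.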